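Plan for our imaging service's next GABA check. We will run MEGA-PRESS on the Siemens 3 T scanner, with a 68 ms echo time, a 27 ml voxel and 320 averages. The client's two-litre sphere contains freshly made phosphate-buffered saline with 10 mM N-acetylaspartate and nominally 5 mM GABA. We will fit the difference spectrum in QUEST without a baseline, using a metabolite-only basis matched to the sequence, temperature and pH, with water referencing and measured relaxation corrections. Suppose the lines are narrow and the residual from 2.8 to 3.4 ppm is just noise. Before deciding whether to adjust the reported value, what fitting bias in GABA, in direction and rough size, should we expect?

My first concern with a metabolite-only basis and no baseline is that any unmodelled signal at 3 ppm gets assigned to GABA. In brain, at 68 ms, co-edited macromolecules can supply around half of that peak. But I need a source for such a signal here, and this sphere contains no protein or homocarnosine. Phosphate and saline contribute no competing proton resonances, no gelling agent is listed, and a fresh solution gives me little reason to suspect microbial products.

What else does the N-acetylaspartate do? The editing pulse near 1.9 ppm hits its methyl singlet, producing a large negative peak at 2.0 ppm in the difference spectrum, and its aspartyl signals lie around 2.5 to 2.7 ppm. The matched basis accounts for these, and narrow lines keep them clear of GABA at 3.0 ppm. There is also no creatine to leave a subtraction artefact there. A clean residual alone would not exclude a contaminant shaped like GABA, but together with this composition it leaves me nothing for a baseline to absorb.

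The saline does load the coil, and two litres can make the transmit field uneven. Water from the same voxel cancels receive sensitivity, though, and I expect only a small remaining effect on editing efficiency. Frequency drift over 320 averages could lower that efficiency, but the narrow lines and clean subtraction argue against much drift. Temperature and pH move the resonances, and relaxation in solution differs from that in tissue, yet the basis and measured corrections already cover these. With 5 mM in 27 ml, noise should add only slight scatter. The nominal concentration could be a little off, but that would be a preparation error rather than a fitting bias.

I expect essentially zero fitting bias in GABA, within a few percent and with no preferred direction, and I am quite sure of that for this solution. I would run the fit as planned and report the value unadjusted.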